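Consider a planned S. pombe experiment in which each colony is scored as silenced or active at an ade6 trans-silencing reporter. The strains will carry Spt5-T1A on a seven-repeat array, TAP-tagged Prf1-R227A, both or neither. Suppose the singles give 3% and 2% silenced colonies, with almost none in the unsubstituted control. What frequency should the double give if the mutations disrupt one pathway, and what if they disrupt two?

Start with how a colony escapes silencing. Let the single-mutant frequencies be a and b, with negligible background. If we assume that the mutations trigger silencing independently, a double-mutant colony stays active with probability (1 − a)(1 − b). Its silencing frequency is therefore a + b − ab, here about 4.9%.

If we assume instead that the stronger mutation already removes everything the weaker one affects, the double gives about max(a, b), here 3%.

Both predictions describe the genetic background in which they are measured. Write the frequency as f(L, T, R), where L is repeat number and T and R indicate the two substitutions. The question concerns native Spt5, so it requires f(18, 1, 1). The plan measures f(7, 1, 1), which has three changes.

Could controls justify exchanging them? They can show that f(7, 0, 0) matches f(18, 0, 0), and that f(7, 1, 0) matches f(18, 1, 0). Neither equality constrains what length does when R is present. For these alleles both equalities roughly hold, yet the short double silences about three quarters of colonies and the native double resembles the singles. Shortening causes that gap, by an unknown mechanism.

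The procedure follows from this.

1. Synthesize eighteen T1A repeats and place them at the endogenous locus.

2. Measure wild type, singles and double together at both lengths. The value f(7, 0, 1) tests whether shortening and the partner mutation suffice.

3. Pair tagged wild-type Prf1 with every array, because R otherwise confounds substitution with tagging.

4. Plate about 1,000 cells per genotype in three or four replicates, and report uncertainty. The predictions differ by only about two percentage points, so a nonsignificant result may not exclude additivity.

5. Add binding evidence and a second phenotype. Epistasis supports one pathway, while synergy favours separate contributions without proving them, since partial-function alleles can synergize within a pathway.

Calculate a and b from the eighteen-repeat strains, and assign the pathway by comparing their predictions with f(18, 1, 1).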